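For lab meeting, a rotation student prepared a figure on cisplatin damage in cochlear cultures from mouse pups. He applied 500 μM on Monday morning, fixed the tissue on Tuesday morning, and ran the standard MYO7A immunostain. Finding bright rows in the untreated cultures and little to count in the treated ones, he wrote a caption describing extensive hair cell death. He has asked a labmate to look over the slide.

The caption goes beyond what this stain can show. A day at that concentration can all but erase MYO7A labeling from surviving hair cells, likely by stalling translation. He should counterstain with phalloidin and DAPI, then rescore equal lengths of the same cochlear region. Any bundle or cuticular plate with an unfragmented hair cell nucleus underneath counts, whether or not the antibody shows it. He should also repeat the treatment, rinse on Tuesday and fix on Wednesday. If the rows light up again with no change in structural numbers, the cells were there all along.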